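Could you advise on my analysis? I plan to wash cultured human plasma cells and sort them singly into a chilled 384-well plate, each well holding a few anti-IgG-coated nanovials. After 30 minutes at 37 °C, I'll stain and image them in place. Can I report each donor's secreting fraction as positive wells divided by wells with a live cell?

Yes. Your assay does infer a producer from a deposit, and deposits that can travel may implicate bystanders. In mice, for example, fluorescent protein from a tumour collects on resident lymph node cells, which then pass for cancer.

That mistake needs a route from producer to bystander. Bulk nanovial loading provides one, since all the cells share liquid and release some IgG even on ice. That is why it calls for soluble anti-IgG, added beforehand and removed before warming.

Your washed cells, however, meet their nanovials alone, and antibody cannot cross the wall between wells. A positive well therefore reports its own occupant. Go ahead without blocker, keep the 30-minute collection, and set your threshold from cell-free wells as usual. Then calculate the fraction for each donor, treating donors as your replicates.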